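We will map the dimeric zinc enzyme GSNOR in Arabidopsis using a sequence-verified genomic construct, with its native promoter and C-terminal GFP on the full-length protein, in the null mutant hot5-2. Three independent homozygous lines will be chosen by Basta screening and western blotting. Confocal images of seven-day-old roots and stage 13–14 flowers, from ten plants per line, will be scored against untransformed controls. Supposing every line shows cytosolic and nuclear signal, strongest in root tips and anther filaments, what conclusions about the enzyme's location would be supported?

The main question is whether the fluorescence represents native GSNOR. A GFP tag could in principle disturb folding, dimerisation or activity. To change the map, however, it would have to alter where the protein accumulates, and a modest loss of activity would not do that. The tissue pattern depends largely on the native regulatory sequences, which are retained, and GSNOR is a soluble enzyme with no established C-terminal targeting signal to mask. Severe misfolding would more likely give weak signal or aggregates than a consistent distribution in three lines. The null background also provides a ready check, since hot5-2 has conspicuous growth, branching and fertility defects. Their rescue should be evident while the lines are raised and is worth recording.

A second possibility is that cleaved GFP produces the nuclear signal, because free GFP enters nuclei readily, whereas a fusion dimer of roughly 140 kDa would do so poorly by diffusion. This would require a substantial pool of free GFP. The planned western blots, if probed for GFP, would reveal it as a band near 27 kDa alongside the roughly 70 kDa fusion. Nothing given suggests such cleavage.

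Autofluorescence is appreciable in flowers, particularly in pollen and anther walls, but the untransformed controls address it directly. Agreement among three independent lines likewise makes an insertion-site effect unlikely.

With the expected full-length band and restored growth, the results support the conclusion that GSNOR is a cytosolic and nuclear protein, with its strongest accumulation in root tips and anther filaments among the tissues and stages examined. Brightness at root tips partly reflects their dense cytoplasm and small vacuoles, so it indicates abundance per volume of tissue. The images do not establish where the enzyme is catalytically active, how it enters the nucleus, or whether minor pools exist elsewhere.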